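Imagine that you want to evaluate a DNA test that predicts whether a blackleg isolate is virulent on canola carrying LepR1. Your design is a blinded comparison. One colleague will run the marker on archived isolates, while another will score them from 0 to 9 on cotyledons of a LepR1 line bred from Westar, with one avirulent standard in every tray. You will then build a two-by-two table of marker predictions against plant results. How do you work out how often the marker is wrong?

You will be tempted to treat the plant as the truth, label every mean above 6 virulent, and charge each disagreement to the marker. But think about which plant you chose. In Westar-derived lines, the LepR1 response is weak. An avirulent isolate that would score about 3–4 with the gene in Topas sometimes scores 7 or more. Your marker could correctly say avirulent, and your table would count that as an error.

What about the standard in every tray? It is the same isolate each time, and this effect varies between isolates. The standard can pass all year while others mislead you. We don't know the mechanism. Differences in the resistance protein's signalling partners are only a possibility.

So establish the plant results before you fill in the table. Begin by relabelling every high score as undetermined, including those that agree with the marker. Keep your scorer blind.

Next, and this is the step that matters most, get LepR1 in a background that responds strongly. Use the homozygous, single-gene Topas introgression line, and try your seed against several known avirulent isolates and a virulent one. After two weeks, you should see roughly 2–5 for the avirulent group and generally more than 8 for the virulent isolate.

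Now put each undetermined isolate on three lines at once: the original line, Topas-LepR1 and the susceptible parent, Topas DH16516. Use eight seedlings per line and four wounds per seedling. Score every lesion on days 10 and 14, and make the decision on day 14.

Does the parent exceed 8? If not, start again with fresh inoculum. If it does, turn to Topas-LepR1. Resistance there means avirulence, full disease means virulence, and anything between is unresolved.

Finally, divide the number of disagreements by the number of isolates with resolved calls. Report that as the marker's error rate, with the unresolved count beside it.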